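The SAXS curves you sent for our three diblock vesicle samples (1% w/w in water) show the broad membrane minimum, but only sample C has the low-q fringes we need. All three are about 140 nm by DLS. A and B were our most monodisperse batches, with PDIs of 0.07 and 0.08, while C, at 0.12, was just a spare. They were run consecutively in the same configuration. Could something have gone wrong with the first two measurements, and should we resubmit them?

A measurement fault is unlikely, so I wouldn't resubmit yet. C shows that the configuration can resolve fringes at this size, and the membrane minimum in A and B suggests those samples were properly in the beam.

Most likely, A and B have a broader spread of radii than C. Fringes fade quickly as that spread grows and are largely gone by about 20%, whereas the membrane minimum survives because it depends on wall thickness. A PDI below 0.1 doesn't establish a narrow distribution, and values this close can rank batches backwards. DLS underweights small particles, so A and B could be broad, while C could be a narrow population with a few aggregates raising its PDI. The other possibility is that A and B are less spherical, which also smears fringes.

Ask us to check the individual frames and background subtraction, then fit all three with the same vesicle model, including instrumental smearing and letting the radius and thickness spreads vary separately. Rank them by the radius standard deviation divided by its mean. Cryo-TEM on a few hundred vesicles per batch would separate size spread from shape and reveal any small spheres, which SAXS can miss. A rerun is only worthwhile if the frames drift or the subtraction looks wrong.

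For now, use C. If you need fringes from A and B, fractionate them by SEC and submit a narrow cut, reconcentrated to about 1%, with C as a control.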